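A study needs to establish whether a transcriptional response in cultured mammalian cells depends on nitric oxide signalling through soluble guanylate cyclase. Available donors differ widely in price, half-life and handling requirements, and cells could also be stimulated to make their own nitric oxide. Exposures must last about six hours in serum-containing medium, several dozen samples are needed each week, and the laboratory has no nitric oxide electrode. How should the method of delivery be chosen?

Use DETA NONOate. Its half-life of about 20 hours at 37 °C and pH 7.4 gives fairly steady delivery for six hours from one addition. It releases nitric oxide spontaneously, works in serum and is affordable at this scale. You can manage without an electrode because cGMP reports whether the enzyme was activated.

1. Prepare a 50 to 100 mM stock in cold 10 mM NaOH, ideally fresh, and check its concentration by absorbance at 252 nm. Dilute into warm medium at the time of use.
2. Test 1, 3, 10, 30 and 100 µM, and choose the lowest dose giving a clear response. Higher doses increasingly affect respiration and stress pathways.
3. Measure cGMP by ELISA at 15 to 30 minutes, adding 0.5 mM IBMX to those wells only. Do this first, because many cultured lines have lost the cyclase.
4. Include vehicle and spent donor controls. Decompose the donor in acid and then neutralise it, since exhausting it at neutral pH takes days.
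5. Test dependence with 10 µM ODQ added 30 minutes beforehand, and confirm by knocking out or knocking down GUCY1B1, because ODQ also oxidises other haem proteins.
6. Try to reproduce the response with 1 to 3 µM BAY 41-2272, and to bypass the block with 100 µM 8-pCPT-cGMP.

Keep medium depth, cell density and serum lot constant, since all affect exposure. Haemoglobin in serum is a particularly effective scavenger.

Spermine NONOate, with a half-life of about 40 minutes, or DEA NONOate, at about two minutes, is better for asking whether a pulse suffices. SNAP and GSNO have variable release and nitrosate thiols, while nitroprusside also releases cyanide and iron.

Endogenous production is worth adding when the physiological source matters, with a synthase inhibitor such as L-NAME as the control. It makes a poor primary method because the stimuli alter transcription themselves. If the cells make no cGMP, try early-passage vascular smooth muscle cells.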